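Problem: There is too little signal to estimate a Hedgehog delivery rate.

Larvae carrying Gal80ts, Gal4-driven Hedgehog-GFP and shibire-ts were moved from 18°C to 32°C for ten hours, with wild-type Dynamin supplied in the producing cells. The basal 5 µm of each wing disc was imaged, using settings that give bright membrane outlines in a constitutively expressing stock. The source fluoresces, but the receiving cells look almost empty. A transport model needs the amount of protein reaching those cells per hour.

Remedy: Reimage the full depth, including the lumen, at about 0.5 µm spacing before estimating any rate. Your settings came from discs that already held a gradient, so their basal outlines may reflect redistributed old protein or a larger dose. Hedgehog induced together with the endocytosis block forms puncta, biased apically, without that basal buildup. A basal slab therefore underestimates delivery. Locate the signal in XZ views, set thresholds on uninduced discs, and measure throughout the stack. The apical bias is only qualitative, so no correction factor can rescue the basal measurements.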